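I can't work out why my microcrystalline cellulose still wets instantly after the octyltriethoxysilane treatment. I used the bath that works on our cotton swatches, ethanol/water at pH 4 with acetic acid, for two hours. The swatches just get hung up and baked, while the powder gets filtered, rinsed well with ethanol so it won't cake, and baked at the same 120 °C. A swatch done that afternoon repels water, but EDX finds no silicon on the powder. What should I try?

Your ethanol rinse is very likely washing the silane off before it bonds. In the bath it mostly just adsorbs, and the bake is what fixes it. The swatches carry their silane into the oven, while the powder loses it on the filter.

Filter without rinsing, spread the powder thinly, and let the ethanol evaporate in the hood. Bake at 120 °C for one to two hours, then wash with ethanol and dry. Any caking should yield to gentle grinding and sieving, especially if you break up the cake while it's still damp.

To confirm, split one batch and rinse half before baking and half afterwards. Sprinkle both on water, where properly treated powder should float and stay dry. Trust that over EDX, which can miss a thin coating.

If the improvement is only partial, the powder may need more silane than the filter cake retains. Hydrolyse about 5% silane by cellulose weight in just enough of your acidified ethanol/water to make a paste, mix in the powder, and evaporate and cure it so that the whole dose stays there. Go to 10% if needed. Test it loose or on double-sided tape, since pressing a pellet can expose untreated interiors.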